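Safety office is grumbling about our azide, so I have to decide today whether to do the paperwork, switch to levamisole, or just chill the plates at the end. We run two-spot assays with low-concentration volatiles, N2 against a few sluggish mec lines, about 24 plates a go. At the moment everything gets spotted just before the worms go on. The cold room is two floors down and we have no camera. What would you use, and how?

Do the paperwork and keep azide. It traps worms as they arrive, which matters when weak odors fade. Levamisole generally traps more slowly and needs validating, while chilling only records where worms end up after the trip downstairs.

1. Request a small, purchased 1 M solution to avoid weighing powder. Keep it away from acids and drains.
2. Load worms onto unspotted plates, wick dry and give every strain 15 minutes. Washed mec-4 worms clump for about that long and can miss the fresh gradient, so check that your lines have dispersed.
3. Add odor and solvent, then 1 µl of azide at each end 5 minutes later, so wanderers aren't trapped before there is odor.
4. Stagger plates two minutes apart, alternating strains.
5. Count both spots and the remainder at 60 minutes, and again just past 120 to see whether the mec lines catch up. Score from the final two spot counts.

If azide is refused, compare levamisole against it on N2 and your slowest line before switching.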